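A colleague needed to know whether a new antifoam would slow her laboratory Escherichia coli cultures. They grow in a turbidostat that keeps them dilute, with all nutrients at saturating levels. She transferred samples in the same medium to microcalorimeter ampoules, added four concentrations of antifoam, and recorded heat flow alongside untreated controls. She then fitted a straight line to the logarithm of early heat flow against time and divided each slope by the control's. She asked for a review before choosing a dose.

Her analysis is appropriate. Early slopes mislead when a culture goes on to later metabolic phases with different sensitivities, or when a change in nutrient affinity offsets a change in maximal rate. Those cases call for plotting heat flow against cumulative heat and fitting both parameters for each phase. Her turbidostat, however, holds cells in one nutrient-saturated phase, so the early slope measures the maximal rate at which they actually grow. She should check that the logarithmic plots are straight, compare the ratios with replicate scatter, and choose her dose as planned.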